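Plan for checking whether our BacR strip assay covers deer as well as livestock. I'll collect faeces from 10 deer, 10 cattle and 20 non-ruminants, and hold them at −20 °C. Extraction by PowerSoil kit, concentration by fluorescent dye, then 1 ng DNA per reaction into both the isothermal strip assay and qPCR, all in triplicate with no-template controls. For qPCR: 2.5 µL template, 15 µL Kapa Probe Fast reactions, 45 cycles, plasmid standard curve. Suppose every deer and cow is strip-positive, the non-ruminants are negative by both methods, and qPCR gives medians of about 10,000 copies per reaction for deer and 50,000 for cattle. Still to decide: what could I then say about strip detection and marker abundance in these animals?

A strip line reports probe-binding amplification product, while qPCR reports how soon probe fluorescence crosses a threshold. If deer lacked the marker, their samples should resemble the non-ruminants and blanks. Sporadic carry-over or primer artefacts would hardly produce positives in every deer, supported by around 10,000 copies in a second assay, while sparing all 20 non-ruminants.

Faecal inhibitors could hide signal by slowing amplification, but they cannot explain these positives. To create the fivefold gap, they would have to delay deer samples by about 2.3 cycles more than cattle samples. To conceal comparable marker levels in non-ruminants, they would have to abolish both assays across that entire group, despite 45 qPCR cycles. PowerSoil removes most such inhibitors, and 1 ng in 2.5 µL is only 0.4 ng/µL, typically a dilution of roughly tenfold to a hundredfold for faecal extracts. Inhibition on either scale is therefore unlikely.

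The remaining issue is what the copy numbers represent. The dye measures total double-stranded DNA, including host, plant and microbial DNA, so the results describe marker per nanogram of extracted DNA. Yield per gram of faeces may differ between species. Any calibration bias from the plasmid would affect both groups similarly and largely leave their ratio intact.

The supported conclusion is that the strip detects the marker in deer as well as cattle, with 10 of 10 positive in each group and none of 20 non-ruminants positive, in full agreement with qPCR. Median abundance is about 10,000 copies per nanogram in deer and 50,000 in cattle, so the marker is plentiful in both and roughly fivefold lower in these deer. This establishes coverage for the sampled animals at 1 ng input, without implying the same ratio per gram of faeces or a detection limit in diluted environmental samples.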